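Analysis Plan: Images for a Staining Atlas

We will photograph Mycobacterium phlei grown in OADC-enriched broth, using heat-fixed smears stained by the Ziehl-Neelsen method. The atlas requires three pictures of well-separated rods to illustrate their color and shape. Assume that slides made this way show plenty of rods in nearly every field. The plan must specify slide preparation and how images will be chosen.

Use ordinary heat fixation and stain as usual. Spread a drop across about 1 cm, let it dry, and heat it at 65°C for 2 hours. Under oil immersion, select three fields with sharply focused, evenly stained rods that do not overlap. Keep the illumination constant and add a scale bar to each image.

Fixation would need more thought if these slides were meant to count bacilli or declare cultures negative. Heat by itself holds broth smears poorly, which produces undercounts and missed positives. For that work, UV-C is applied after heating to turn the medium's albumin into a film that endures staining and, in all likelihood, keeps cells from rinsing away.

Here, rods are plentiful and only three illustrations are required. No conclusion depends on how many others leave the slide. Irradiation would add time and haze, and it can darken the background or weaken the stain that the pictures are meant to show. We will therefore photograph the heat-fixed smears and caption them as examples of appearance.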